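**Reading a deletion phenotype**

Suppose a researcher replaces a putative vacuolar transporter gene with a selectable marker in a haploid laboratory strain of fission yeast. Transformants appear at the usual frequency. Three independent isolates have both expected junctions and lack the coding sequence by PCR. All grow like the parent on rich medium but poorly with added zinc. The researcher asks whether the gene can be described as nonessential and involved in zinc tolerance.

Matching knockouts can mislead when the parent is a heterozygous diploid. There, editing or selection for survival can leave every clone homozygous across much of a chromosome, and genomes must be compared with the parent and control edits before viability or phenotype is interpreted. This strain is haploid. It has no heterozygosity to lose, so mapping allele fractions for that purpose would add nothing, and the ordinary reading applies.

Report the gene as nonessential on rich medium at the temperature tested. The junction products place the marker correctly, and the missing coding sequence argues against a retained copy. Agreement among independent isolates supports a role in zinc tolerance.

Finish in the customary way. Return the intact gene to the deletion strain, then spot serial dilutions of the parent, the mutants and the complemented strain on plates with and without zinc. Restored tolerance confirms the assignment.

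Suppressors and aneuploidy remain possible in haploids. They would deserve investigation if transformants were scarce, colony sizes uneven or isolates inconsistent, but nothing described here points to them.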